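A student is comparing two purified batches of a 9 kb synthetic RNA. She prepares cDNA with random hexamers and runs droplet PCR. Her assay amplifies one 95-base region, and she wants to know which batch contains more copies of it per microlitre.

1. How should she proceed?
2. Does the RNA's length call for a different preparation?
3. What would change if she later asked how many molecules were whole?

1. She should keep her protocol. Copies per droplet equal −ln(1 − p), where p is the positive fraction. She then divides by droplet volume and corrects for dilution.
2. It does not. Hexamers separate distant regions onto different cDNAs, which matters when those regions must share a droplet. Her single amplicon has no such connection to lose.
3. She would assay both ends, preferably by one-step RT-ddPCR with Poisson-corrected linkage. Either workflow can exaggerate fragmentation, and labs report mixed results, so she would first validate on RNA of known integrity.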